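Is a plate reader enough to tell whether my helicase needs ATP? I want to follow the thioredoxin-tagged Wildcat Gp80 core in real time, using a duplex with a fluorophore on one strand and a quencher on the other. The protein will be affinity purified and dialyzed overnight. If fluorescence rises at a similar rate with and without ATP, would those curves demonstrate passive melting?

No, because that preparation has a behavior that changing the instrument will not remove. This core unwinds DNA without added ATP after overnight dialysis and needs ATP after further dialysis. The leading explanation is that nucleotide purifies along with it. A fluorescence trace reports separation of the labels and cannot tell you what enabled it.

First run some product on a gel, since cutting the DNA also relieves quenching. Shortened strands would send you looking for a nuclease. If the strands are intact, put the protein back into dialysis with fresh buffer. Go by A260/A280, because no standard time exists. Expect about 1 at the start and about 0.6 afterward, and treat that as an approximate sign of progress.

Confirm by 12% SDS-PAGE that the protein remains. Then read wells with and without 4 mM ATP at the same protein concentration, alongside substrate-only wells. If the signal now rises only with ATP, collect your kinetics with the redialyzed sample and describe the unwinding as ATP-dependent after extended dialysis.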